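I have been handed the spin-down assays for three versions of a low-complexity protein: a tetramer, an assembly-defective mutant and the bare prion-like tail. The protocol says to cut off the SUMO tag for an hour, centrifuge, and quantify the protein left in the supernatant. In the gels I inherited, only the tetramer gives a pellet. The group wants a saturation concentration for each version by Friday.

What would an absent pellet tell me? A centrifuge can only collect droplets that already exist, and that hour was chosen to suit the protease. Weakly associating prion-like proteins can remain dissolved for 10–12 hours after digestion even when supersaturated. Their supernatants would then simply equal the input, so the old gels give me no minimum for either weak version.

The main change I need is a longer wait. I will add protease, immediately seal the tubes to prevent evaporation, and hold them at one temperature for at least 12 hours. All three versions get spun at the same age, including the tetramer. If the tagged stocks allow it, the weak series will reach at least 300 µM.

That timing rests on narrow evidence, so I will spin duplicate tubes at 24 hours and go longer if the values are still dropping. Aggregates also pellet, which means I must inspect unspun aliquots for round droplets.

I will record time, temperature and buffer, and label the thresholds apparent unless supernatants from condensed samples settle at a stable concentration independent of input.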